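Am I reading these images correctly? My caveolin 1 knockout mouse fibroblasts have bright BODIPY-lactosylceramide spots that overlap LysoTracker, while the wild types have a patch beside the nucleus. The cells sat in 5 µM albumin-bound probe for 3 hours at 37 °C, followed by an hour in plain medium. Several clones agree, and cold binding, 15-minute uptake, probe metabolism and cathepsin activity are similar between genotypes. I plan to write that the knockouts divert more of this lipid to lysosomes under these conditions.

Your reading is sound. The trouble with this kind of comparison comes when cells get only a cold pulse and a few minutes of warming. Caveolae bud slowly, other routes probably account for most early entry, and a sorting defect can go unseen. Your cells had probe available for three hours before the chase, so that concern does not apply and the labeling needs no change.

Go ahead with ordinary colocalization analysis. After background subtraction, divide the BODIPY intensity within LysoTracker-positive regions by the intensity of the entire cell. Slide one channel sideways by more than a spot's width to estimate accidental overlap, and summarize the values by clone. Your matching controls argue against differences in labeling, early traffic or degradation.

State the exposure beside your conclusion, and call the wild-type patch Golgi-like unless you have a marker for it. Not every lab sees this phenotype, so check that it tracks with caveolin 1 in your lines, ideally by putting the protein back.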